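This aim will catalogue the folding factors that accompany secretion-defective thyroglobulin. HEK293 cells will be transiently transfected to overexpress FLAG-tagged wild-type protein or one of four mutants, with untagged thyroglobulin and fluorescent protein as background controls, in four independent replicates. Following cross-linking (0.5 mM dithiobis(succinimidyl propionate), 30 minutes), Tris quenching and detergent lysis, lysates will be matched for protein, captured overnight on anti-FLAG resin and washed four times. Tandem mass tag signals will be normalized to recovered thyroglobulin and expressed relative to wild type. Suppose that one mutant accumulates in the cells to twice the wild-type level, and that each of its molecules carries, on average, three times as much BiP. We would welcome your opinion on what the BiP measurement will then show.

I start with the arithmetic. Matched lysates contain twice as much mutant thyroglobulin, each molecule carrying three times as much BiP, so proportional capture yields six times the BiP and twice the bait. Dividing gives three. Transfection efficiency and resin capacity affect bait and bound BiP together, so they should cancel.

What else differs between the samples? I wonder whether the mutant induces the unfolded protein response and enlarges the BiP pool. That could help explain why each molecule carries more BiP, but the threefold occupancy is already given, and the measurement would report it correctly. It would mislead only if extra free BiP stuck to the resin or associated after lysis in amounts rivalling the specific signal. With the cross-linker quenched, the lysate diluted and the resin washed four times, that seems unlikely for an abundant, strongly chaperoned bait. I just would not read the result as higher affinity.

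I also ask whether background cancels, and strictly it does not, because it adds to the signal instead of scaling with the bait. As a rough illustration, nonspecific BiP equal to a fifth of the specific wild-type signal would give 6.2 divided by 1.2, then by two, or about 2.6. Co-isolated peptides can similarly compress the reporter ratios, although compression of the bait ratio partly offsets this. Erasing the increase would take background several times the specific wild-type signal, which is improbable here and would show in the untagged and fluorescent protein channels.

So I expect the normalized BiP measurement to be about threefold that of wild type, or roughly 1.6 on a log2 scale, perhaps slightly compressed. The normalization removes the twofold accumulation as intended, leaving the increase in BiP per thyroglobulin molecule.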